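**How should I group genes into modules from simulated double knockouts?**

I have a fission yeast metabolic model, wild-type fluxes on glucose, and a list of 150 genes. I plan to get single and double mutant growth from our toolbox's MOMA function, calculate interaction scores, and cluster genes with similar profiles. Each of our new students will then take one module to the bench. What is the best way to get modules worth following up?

**Best answer**

The numerical size of a flux depends on how its reaction was written: double every coefficient and the flux halves. Both forms of MOMA add up changes in these numbers, so an equivalent model can give different growth rates and synthetic lethal pairs. Your clusters would inherit that arbitrariness, whichever algorithm you chose.

Generate the scores with Minimization of Metabolites Balance (MiMBl):

1. Make all fluxes nonnegative by splitting reversible reactions in the model and reference.
2. For every intracellular metabolite, cofactors included, add up coefficient × flux over its producing reactions. This turnover is unaffected by scaling.
3. For each knockout, find the feasible steady state with the least total absolute turnover change from wild type.
4. Holding that minimum, break ties by minimizing summed absolute relative flux changes, skipping zero-reference reactions.
5. Divide biomass flux by its wild-type value to get fitness f, and cluster on f(AB) − f(A)f(B).

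Favor modules that survive other plausible references, and compare with flux balance analysis. Expect both methods to miss most real interactions. Evidence for MiMBl's accuracy is thin, so test a few pairs before assigning projects.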